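A band of c-Jun protein on a blot can condemn a perfectly good preparation of mitochondria. The protein is known for working in the nucleus, so its presence suggests contamination. Yet in some human cells it also lives in mitochondria.

Fly geneticists face something similar. Activating cells with a supposedly brain-specific genetic switch can raise sleep and then lower it, as though the brain were compensating. The drop probably comes from nerve cord cells that the switch also reaches. Both tools mark more than their reputations suggest.

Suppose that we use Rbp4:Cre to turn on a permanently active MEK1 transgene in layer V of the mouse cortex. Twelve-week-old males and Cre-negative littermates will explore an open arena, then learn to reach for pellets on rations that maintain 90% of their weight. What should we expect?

Again, one label is trusted to define one place. Any other tissue that shares it will be altered too, and the effects credited to the intended target. Layer V corresponds to the fly's brain, and the counterpart of the nerve cord happens to be the liver. Expect the mutants to travel less, inviting an overstatement of what the cortex does.

Unlike a misleading blot, this can cost lives. Rbp4:Cre also recombines in liver, and these mice develop enlarged livers and can sicken and die on mild rationing, for reasons not established. Compare liver-to-body weight ratios in a few animals first. Motivate reaching by removing chow for just 2–4 hours before one daily 5-minute session, starting with the shortest fast and treating controls alike. Check body condition daily, and report reduced travel as lower spontaneous activity, possibly caused by liver disease.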